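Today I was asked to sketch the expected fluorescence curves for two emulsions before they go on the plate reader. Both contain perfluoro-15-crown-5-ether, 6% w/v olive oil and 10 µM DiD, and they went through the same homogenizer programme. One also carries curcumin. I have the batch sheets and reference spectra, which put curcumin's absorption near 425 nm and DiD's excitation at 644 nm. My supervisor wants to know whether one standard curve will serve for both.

I will draw the curcumin curve below the control. The spectra tempt me to overlay them, but that gap only excludes direct absorption and resonance energy transfer. Both compounds occupy a thin layer of oil and cosolvent, at perhaps ten times their nominal concentrations, and in this carrier curcumin lowers DiD's signal. The mechanism is unsettled and the evidence is thin, so the size of the gap must come from our own plate.

I'll resuspend both emulsions and read triplicates at 644/665 nm, from neat to 1:16 in twofold water dilutions, without changing the gain. For each dilution I need R = (loaded − blank)/(drug-free − blank). Straight lines won't reassure me, because water mostly moves droplets apart while leaving their contents together.

A shared curve is justified only if R equals 1 within the scatter of independent batches. I expect to need two curves. If we can change labels, I'll make the same pair with DiR, which curcumin leaves essentially unchanged, and confirm that at 750/780 nm.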